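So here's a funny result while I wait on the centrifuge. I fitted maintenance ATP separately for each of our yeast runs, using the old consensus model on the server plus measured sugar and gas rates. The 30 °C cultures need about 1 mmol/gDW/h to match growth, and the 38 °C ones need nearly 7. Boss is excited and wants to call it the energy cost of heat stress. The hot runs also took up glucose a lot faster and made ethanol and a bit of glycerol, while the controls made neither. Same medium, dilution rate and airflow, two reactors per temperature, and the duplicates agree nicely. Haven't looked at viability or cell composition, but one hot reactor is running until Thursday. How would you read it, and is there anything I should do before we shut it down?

I'd call it an apparent extra ATP demand at 38 °C for now. Heat plausibly contributes, but fitted maintenance absorbs everything the model gets wrong, and your hot cultures also switched to fermentation. A model loop, less efficient respiration, dead cells or altered composition could all raise the number, and good duplicates can't distinguish them.

Check the model version today. In Yeast 4, 6 and 7, a loop through unsupported mitochondrial aspartate transport inflates growth at high glucose-to-oxygen ratios, so your hot runs may need extra maintenance just to cancel it. Set that reaction's bounds to (0, 0) and refit both temperatures to see how much of the gap goes. It's r_1117 in Yeast 6 and 7. Elsewhere, find it by its equation, leaving the aspartate-glutamate exchanger intact.

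Before Thursday, I'd do these in order, sampling before you disturb anything:

1. Measure viability with methylene blue or propidium iodide, plus plate counts against total counts. If many cells are dead or not dividing, the rest are growing faster than the dilution rate, which can itself trigger fermentation.

2. Take triplicate filter dry weights, and freeze supernatant and washed pellets for protein, RNA, trehalose and glycogen. Heat can change both composition and your OD factor. Get matching 30 °C samples when you can.

3. Check carbon and electron balances. More ethanol evaporates at 38 °C, so trap or measure it in the exhaust, and check the humidity correction on your gas rates.

4. Check dissolved oxygen, since equal airflow doesn't guarantee adequate supply. If it's below about 30%, increase stirring. A prompt fall in respiratory quotient points to oxygen limitation. Also plate on glycerol and glucose, because heat can enrich petites.

5. If time allows, return to 30 °C for five volume changes, or just follow the off-gas as long as you can. Recovery within hours suggests a reversible temperature effect, while slow recovery suggests damaged cells being replaced.

At the computer, constrain ethanol and glycerol to their measured rates and confirm that the old model makes no ATP without substrate and only two per glucose anaerobically. One block may not suffice, so check a hot run's parsimonious FBA solution for fluxes far above glucose uptake. Then refit both temperatures with P/O ratios from about 0.8 to 1.5, letting the hot one be lower.

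If the gap survives, your boss has a good case, and you can report it as a range. Separating true maintenance from growth-associated cost will take three or four dilution rates at each temperature.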